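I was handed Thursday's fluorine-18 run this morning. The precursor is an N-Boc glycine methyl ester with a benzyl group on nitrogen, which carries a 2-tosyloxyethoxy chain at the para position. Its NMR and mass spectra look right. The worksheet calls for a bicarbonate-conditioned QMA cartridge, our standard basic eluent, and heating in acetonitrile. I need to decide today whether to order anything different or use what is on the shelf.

First I check the precursor for a stereocenter bearing an acidic proton. With one, an N-Boc methyl ester could racemize almost completely during hot labeling, even with tosylate elution, and I would order the N-trityl tert-butyl version. Here, glycine's alpha carbon carries two hydrogens, and the substituent adds no stereocenter. Removing and replacing a proton returns the same achiral molecule. I will therefore use our stock and follow the worksheet, including its cartridge conditioning. Afterward I will measure yield and confirm identity and radiochemical purity as usual.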